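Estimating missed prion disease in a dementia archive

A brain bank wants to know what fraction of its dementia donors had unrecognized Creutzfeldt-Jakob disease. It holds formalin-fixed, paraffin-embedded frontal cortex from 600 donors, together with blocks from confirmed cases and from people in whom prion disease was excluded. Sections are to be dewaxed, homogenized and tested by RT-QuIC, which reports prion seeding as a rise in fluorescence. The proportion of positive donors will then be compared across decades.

Dewaxed brain can give a signal at tissue dilutions of 10⁻² and 10⁻³ even when the donor had no prion disease. The inhibition familiar from concentrated frozen brain is largely absent, so heavy loading looks attractive. Yet when disease is rare, a few false calls can outnumber the real cases. Laboratories differ in whether their negatives react, so establish the calling rule locally before counting donors.

1. Exclude microtome carry-over. Trim away each block's face with a new blade, then take the sample with a second new blade.
2. Titrate confirmed cases, including weak ones, and dozens of negatives from 10⁻² to 10⁻⁸. Match their processing, including formic acid treatment, which lowers seeding activity. Cleanly recut and retest any reactive negative before choosing settings, or contamination may push you into diluting away weak cases.
3. Select the single dilution that best separates the groups. Begin with 10⁻⁴ tissue, meaning 1:1,000 of a 10% homogenate, in PBS with 0.1% SDS and N-2 supplement. Add 2 µL to 98 µL of reaction mix in each of four wells.
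4. Score each sample by averaging its wells' maximum fluorescence. With reader settings fixed, set the threshold at the mean negative score plus five standard deviations. A positive must exceed it and have at least two rising wells.
5. When just one well rises, run four more and assess all eight. Also recut suspect blocks with two new blades. Chance reactions may disappear on repetition, whereas carry-over can return even in fresh homogenate.
6. Verify the settings on independent known samples, then test the archive.

Divide the positive donors by the number tested, noting that dilution may miss weak cases. List donors reactive only at 10⁻² or 10⁻³ separately, pending immunohistochemistry. Before interpreting a trend across decades, check whether formic acid practice changed.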